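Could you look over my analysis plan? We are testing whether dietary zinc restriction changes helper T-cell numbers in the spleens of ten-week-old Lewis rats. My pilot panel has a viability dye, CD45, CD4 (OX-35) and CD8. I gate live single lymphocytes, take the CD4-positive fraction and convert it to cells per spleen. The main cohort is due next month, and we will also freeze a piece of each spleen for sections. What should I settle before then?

Add CD3 or TCRαβ to the panel, because your present gate will overestimate helper T cells. In rats, unlike mice, most splenic marginal zone (MZ) B cells carry surface CD4. They are plentiful, and nearly half are about as bright as CD4 T cells, so tightening the gate will not exclude them. A dietary effect on these B cells could pass for a change in T cells.

1. Stain unseparated splenocytes with your current panel plus CD3, CD45RA, HIS57 and CD11b/c. Include a control lacking only anti-CD4.
2. Gate live CD45-positive singlets, and define CD4 T cells as positive for both CD3 and CD4.
3. Calculate their number as their fraction of live leukocytes multiplied by the live leukocyte count. Scale by total spleen weight divided by the weight you dissociated.
4. Count MZ B cells separately as CD3-negative, CD45RA-positive, HIS57-bright cells. Compare their CD4 signal with that of follicular B cells, which should be largely negative. High CD1d alone will not identify them, since macrophages and dendritic cells are equally bright.
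5. If the B-cell signal looks like an artifact, repeat with OX-38, exclude CD11b/c-positive and OX-62-positive cells, and confirm it in an IgM-high, IgD-low gate as well.
6. Co-stain your sections with IgM or HIS57. Expect CD4 mainly on T cells in the periarteriolar sheath, B cells in the marginal zone, and macrophages and monocytes in the red pulp.
7. If you later purify B cells, deplete through CD3 and CD11b/c, leaving out CD4. Divide output count by input count for each subset to check for selective MZ loss.

The evidence comes from staining in young adults of two inbred strains, and what CD4 does on these cells is unknown. Try the expanded panel on a control spleen from your colony before the cohort arrives.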